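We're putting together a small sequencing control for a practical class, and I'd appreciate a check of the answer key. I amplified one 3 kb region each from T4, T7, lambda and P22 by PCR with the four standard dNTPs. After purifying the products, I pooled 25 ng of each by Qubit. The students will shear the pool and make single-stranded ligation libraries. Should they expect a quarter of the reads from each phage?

Yes, divide each mass by the total, which gives 25/100, or 25% each. T4 needs different treatment when you pool its native genomic DNA, whose glucosylated hydroxymethylcytosines appear to make Qubit read about threefold low. That DNA ends up overrepresented in ligation libraries, although multiple displacement amplification largely loses it.

Your T4 fragment was copied with standard nucleotides, so it contains ordinary cytosine and responds to the dye like the other products. Keep the Qubit values and your answer key, and have the students compare their mapped shares directly with 25%.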